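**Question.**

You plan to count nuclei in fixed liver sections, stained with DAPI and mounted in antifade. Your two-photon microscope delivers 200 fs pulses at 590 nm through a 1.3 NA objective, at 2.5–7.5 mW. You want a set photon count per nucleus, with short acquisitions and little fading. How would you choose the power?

**Model answer.** Harm to living cells is the usual worry, but these are fixed.

The choice depends on how steeply one rate follows another quantity, and stock answers to such questions reflect the materials they came from. Polymer chemists, for instance, overrate how well acid protects certain acrylates when they borrow the pH dependence of simple hydrolysis.

The stock answer here is that signal follows power squared and bleaching follows power cubed. It would make 7.5 mW seem three times as costly per image as 2.5 mW, and push us into needlessly slow scans.

For this preparation, sparse evidence gives a bleaching exponent above 1 but no higher than 2, with no established mechanism, and a signal exponent near 1.7. Tripling power should therefore speed fading 3–9 times, not 27, while needing up to 6.5 times fewer frames. The calculated dose is roughly unchanged.

I would measure signal per frame, S, and initial fading per frame, k, on fresh fields at 2.5, 5 and 7.5 mW. I would choose the fastest setting with acceptable k/S, and check nuclear counts in images with matched photon totals.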